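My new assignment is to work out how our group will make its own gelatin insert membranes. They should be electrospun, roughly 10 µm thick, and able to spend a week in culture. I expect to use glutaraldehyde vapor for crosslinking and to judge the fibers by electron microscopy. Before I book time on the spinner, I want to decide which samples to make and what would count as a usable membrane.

I should make three versions in one sitting: bare, on foil and on about 175 µm of polyvinylpyrrolidone (PVP) fibers. Making only bare sheets would leave me without a fallback, and they can melt together in the damp vapor or split as I mount them.

Gelatin on PVP comes through one to two hours of room-temperature vapor with its fiber shape and diameter unchanged. The PVP ends up as a brittle film, so I can mount the stack dry, without flexing it, and soak the backing off afterward.

If the PVP helps by soaking up water, it could lower the humidity for neighboring samples too. Each version therefore gets its own matching jar in the hood, with equal mat areas. I'll use 90 minutes over 25% glutaraldehyde, which makes the backed gelatin last over a week in saline.

I'll measure diameters and pore areas off the spinner, out of the jar and after washing. If the bare sheets remain fibrous and go into the inserts whole, I'll skip the backing. If they don't, I'll move to PVP.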